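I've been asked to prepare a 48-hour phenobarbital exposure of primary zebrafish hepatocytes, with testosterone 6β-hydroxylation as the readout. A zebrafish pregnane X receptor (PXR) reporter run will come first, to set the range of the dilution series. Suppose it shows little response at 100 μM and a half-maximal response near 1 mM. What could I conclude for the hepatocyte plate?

I'm carrying information between cell types that may treat a chemical differently, and that can distort comparisons of response size. With these hepatocytes, the trouble comes when reporter plateaus are used to rank compounds. Androstanol wins in the reporter, but phenobarbital gives about twice its enzyme activity, possibly because liver cells clear the steroid.

My reporter run ranks nothing, however. It only positions one dilution series, and approximate concentration is what it predicts adequately. Phenobarbital induces in these cells at the concentrations that activate PXR, even without a constitutive androstane receptor.

I could therefore draw the ordinary conclusion that induction should develop around the low millimolar range. I'll set out vehicle, 0.1, 0.3, 1, 2 and 3 mM, with the routine viability reading, and fit the curve as usual.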